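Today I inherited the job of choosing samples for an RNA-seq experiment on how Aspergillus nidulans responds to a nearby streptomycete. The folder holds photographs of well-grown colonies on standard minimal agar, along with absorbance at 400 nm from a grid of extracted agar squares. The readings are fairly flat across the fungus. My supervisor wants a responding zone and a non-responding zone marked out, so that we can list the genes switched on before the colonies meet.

I should regrow the pair on agar with no added carbon or nitrogen, feeding each from its own plug, before choosing any zones. Standard minimal agar makes the fungus so dense that induction is barely visible, possibly because the inducer is divided among too many cells. Sequencing the present plates could mean comparing two largely uninduced samples.

Each litre of base agar needs 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄. I will fill one 15 mm well with supplemented Aspergillus minimal agar and another with M79 agar. Each gets 1 µL of spores, at 5 × 10⁶/mL for the fungus and 5 × 10⁸/mL for the bacterium. I will allow roughly seven days at 30°C and try several gaps.

If the sparse growth yellows before contact, that becomes my responding zone, paired with equally sparse, pale growth on the far side. Whether density or nutrition itself matters is unresolved, and starvation changes transcription anyway. I therefore also need matching samples from the fungus grown alone in this layout.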